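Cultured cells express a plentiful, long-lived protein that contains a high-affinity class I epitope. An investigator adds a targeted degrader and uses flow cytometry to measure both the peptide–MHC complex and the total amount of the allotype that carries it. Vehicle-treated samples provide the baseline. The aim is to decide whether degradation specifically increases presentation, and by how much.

**Must the allotype's total stay flat?**
No. Peptides can limit class I export and stability, so a burst from one abundant protein can add surface molecules. Evidence comes from one cell line, so check yours.

**What establishes specificity instead?**
Stain a non-presenting allotype, and give antigen-free cells degrader and vehicle. A rise confined to the presenting allotype in antigen-expressing cells supports increased peptide supply.

**Should the epitope signal be divided by the total?**
No, because that shrinks the induction by the total's own fold increase. Subtract stained antigen-free background, compare treated with vehicle, and report totals separately.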